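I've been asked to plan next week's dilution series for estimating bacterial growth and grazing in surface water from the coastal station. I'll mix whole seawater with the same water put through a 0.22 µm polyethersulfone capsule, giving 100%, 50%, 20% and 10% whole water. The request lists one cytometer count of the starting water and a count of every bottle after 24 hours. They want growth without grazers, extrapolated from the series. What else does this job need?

It needs real starting counts. Multiplying by the dilution treats my diluent as empty, yet about a tenth of the heterotrophic prokaryotes pass this filter. They run smaller, and their taxonomic mix differs.

Passage depends on membrane material, so I'll count stained whole water, fresh filtrate and a cell-free blank at the same settings, sensitive enough for small, dim cells. Blank-corrected filtrate over blank-corrected whole water gives f. Until I have that, I'll plan with 0.12.

With whole-water abundance N and whole-water fraction D, each bottle starts at N₀ = N × [D + (1 − D) × f]. My 20% bottle would hold about 1.5 times its nominal abundance, and my 10% bottle about 2.1 times. Ignoring that adds roughly 0.4 and 0.7 per day to their growth, inflating the very end I extrapolate from.

I mustn't subtract filtrate as background, since those are real cells. I'll add a filtrate-only bottle to see whether they grow, count every mixture at time zero, and calculate each rate as ln(Nₜ/N₀)/t.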